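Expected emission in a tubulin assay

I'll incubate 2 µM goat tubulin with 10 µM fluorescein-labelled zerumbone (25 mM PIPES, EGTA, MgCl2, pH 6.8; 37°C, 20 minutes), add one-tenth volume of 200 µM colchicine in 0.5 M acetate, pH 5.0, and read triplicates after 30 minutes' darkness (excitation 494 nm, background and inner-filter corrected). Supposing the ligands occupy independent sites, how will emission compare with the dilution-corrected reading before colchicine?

With independent sites, colchicine shouldn't displace the probe, so my first expectation is unchanged emission. Could it affect the tag directly? Colchicine absorbs near 350 nm, making it a poor acceptor for fluorescein emission, and 18 µM is far too little for appreciable collisional quenching. A conformational effect on bound tag is possible, but with one site per tubulin at least 80% of the probe is free, so that should be small.

The colchicine's buffer worries me more. After mixing, I have about 45 mM total acetate against 23 mM PIPES. At pH 5.0 roughly a third of the acetate is acetic acid, which supplies about 16 mM acid, while only about 12 mM PIPES is in its basic form. That overwhelms the buffer, and balancing the two equilibria gives a final pH of roughly 5.6 to 5.7.

Fluorescein's bright dianion has a pKa near 6.4, so its share drops from about 70% to about 15%. The monoanion contributes some light, but it absorbs weakly at 494 nm and emits less efficiently. Dilution, background and inner-filter corrections won't restore that loss.

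I therefore expect emission to fall to roughly a quarter to a third of the corrected starting value, even with independent sites, which could easily be mistaken for competition. I'd prepare the colchicine in the pH 6.8 assay buffer and confirm the final pH, after which emission should be essentially unchanged. Adding the acetate alone should reproduce the drop.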